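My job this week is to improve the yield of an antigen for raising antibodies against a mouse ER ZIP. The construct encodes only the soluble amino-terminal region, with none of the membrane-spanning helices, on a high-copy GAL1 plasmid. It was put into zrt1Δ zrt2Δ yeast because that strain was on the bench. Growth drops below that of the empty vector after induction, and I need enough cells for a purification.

Writing "cytosolic zinc excess" here would assign transport to a fragment that cannot perform it. A complete ER or Golgi ZIP can apparently slow this host by releasing stored zinc, and for that I would test rescue with the permeant chelator TPEN. My construct provides no path through a membrane, so I will treat this as a routine expression problem. I will move it to a standard production strain, build up biomass before adding galactose, try shorter inductions and keep the condition that gives the most soluble antigen.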